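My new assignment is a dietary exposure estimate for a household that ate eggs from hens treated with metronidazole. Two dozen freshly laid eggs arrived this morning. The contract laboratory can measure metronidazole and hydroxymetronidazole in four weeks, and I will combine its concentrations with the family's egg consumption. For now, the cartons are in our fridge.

These eggs must come out of the fridge today. Four weeks there could remove over half the drug and around three quarters of its metabolite, so I would badly underestimate intake from fresh eggs. I will homogenise them and freeze single-use portions at −20 °C, where both last a month. Scaling results up afterwards is no substitute, because the loss rates are poorly established and low residues may disappear entirely. I will also seek one immediate assay to compare with a stored portion, and request frozen transport.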